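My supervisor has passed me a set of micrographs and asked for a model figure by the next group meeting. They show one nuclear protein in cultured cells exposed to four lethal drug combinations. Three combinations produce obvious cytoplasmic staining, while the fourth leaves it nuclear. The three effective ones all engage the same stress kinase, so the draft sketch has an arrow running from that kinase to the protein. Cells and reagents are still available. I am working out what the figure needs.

I should image a related nuclear protein beside ours under all four combinations before drawing that arrow. The three positives could include both selective release and a general loss of nuclear contents, so their common kinase may explain less than it seems to. More replicates would only reproduce the ambiguity, and blocking death could suppress either route.

I want a similarly sized paralog with the same resting location, or an unrelated soluble protein if the kinase also controls the paralog. Histones and lamins are too firmly anchored. I'll keep cells, labeling and timing constant, and sample before rupture. For both proteins, I'll calculate the cytoplasmic proportion of total background-subtracted signal, compare it with untreated variability, and check it by fractionation.

Combinations that move ours alone count as selective against that comparator. They earn an arrow once single ingredients, inhibitors and genetics support it. Combinations that move both get labeled as not specific to our protein, with the cause left open until I try an inert nuclear reporter. If the meeting comes first, I'll show the localization and say specificity is untested.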